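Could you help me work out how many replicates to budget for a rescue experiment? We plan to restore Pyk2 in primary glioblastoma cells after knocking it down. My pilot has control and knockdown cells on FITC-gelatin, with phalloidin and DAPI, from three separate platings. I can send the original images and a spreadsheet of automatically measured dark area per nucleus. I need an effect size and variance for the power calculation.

Send the images first. Pyk2-depleted cells can rip gelatin that withstands controls, and your spreadsheet would count that as digestion, corrupting both estimates. We will examine both groups blind, trace sharp holes bordered by bright, bunched coating, and score them separately. After removing holes and folds from background estimation and the mask, we will apply one threshold and divide by nuclei in the retained regions. Then we will calculate power with and without exclusion. These visual calls are unproven, so doubtful holes need a GM6001 repeat, in which rips should remain.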